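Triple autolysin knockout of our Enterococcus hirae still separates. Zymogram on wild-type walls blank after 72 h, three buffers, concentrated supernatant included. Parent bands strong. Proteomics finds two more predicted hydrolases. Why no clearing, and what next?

I'd suspect the substrate first. A band needs a lot of wall solubilised, whereas separation needs only limited cutting at the septum, so a weak enzyme can leave well cross-linked wild-type walls uncleared. Your parent bands validate the gel for those enzymes alone, so I'd stop varying buffers.

The enzyme may also fail to refold or need a partner or proteolytic activation. It may instead be scarce and wall-bound, or prefer septal or mutant wall. Mechanical breakage of chains could also contribute. I'd proceed in this order.

1. Measure chain lengths in parent and mutant, in exponential and stationary phase, using static cultures and no vortexing. Longer chains in gently handled samples would suggest a partial defect masked by shear.
2. Obtain or build a less cross-linked derivative of your own strain, since another strain's walls may digest poorly. In E. faecalis, use the class A PBP deletion ΔponA ΔpbpF ΔpbpZ. An E. hirae equivalent may behave differently, so check for more muropeptide monomers. Cast autoclaved exponential cells at 0.2%, unstripped and TCA-stripped in separate gels, because stripping can abolish or boost activity. Run extracts and supernatants for 72 hours, alongside identically prepared wild-type cell gels. Identify any band by mass spectrometry and deletion.
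3. Check the candidates' domains and export signals. Prioritise one with muramidase, LysM, CHAP or NlpC/P60 domains. A SagA or PcsB relative is particularly interesting, as these can be essential and PcsB depends on FtsEX for activation.
4. Delete each in the triple background, then both, and complement. This is the decisive test, with chaining that reverses on complementation as the result to look for. Use inducible depletion or CRISPRi if deletions won't come.
5. Meanwhile, extract exponential mutant cells with cold 5 M LiCl, dialyse and test on parent and mutant walls in suspension, both native and stripped, with parent extract and boiled extract as controls. Follow reducing groups and free amino groups as well as turbidity, because limited cutting may not clear anything. Activity here but not on gels points to too little cutting, denaturation or a lost partner, while activity only on mutant walls points to substrate specificity.
6. If that is negative, express both candidates, including their isolated catalytic domains to relieve any autoinhibition, and look for products by muropeptide LC-MS against catalytic mutants.

If the quintuple mutant still separates, compare its muropeptides with the parent's and screen a transposon library in that background for chaining. Long chains tend to sediment, which gives you an easy enrichment.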